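Dear Mara,

Beside the nucleus of a fibroblast sits a cluster of recycling membranes. Express a fluorescent probe for the lipid PI3P, and the cluster scatters, because the probe ties up the lipid needed to supply it. Cargo still leaves the cell on time, so everything seems well. A tool can rearrange a living system while leaving it apparently functional.

That brings me to your question.

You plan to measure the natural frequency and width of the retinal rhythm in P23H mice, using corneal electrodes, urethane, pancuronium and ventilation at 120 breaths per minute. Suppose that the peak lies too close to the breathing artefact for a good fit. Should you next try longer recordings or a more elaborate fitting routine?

Before either, consider what the tissue is exposed to whenever you observe it. An agent present in all recordings builds its effects into the baseline. Your anaesthetic corresponds to the lipid probe, and a persisting rhythm is no more reassuring than the departing cargo. If the drug lowers the frequency, it could be crowding your peak against the artefact, and better fitting would merely recover the wrong number.

In P23H that is only a suspicion. In rd1, limited evidence shows urethane bringing the peak down to 7–8 Hz and narrowing it to about 1 Hz, by an unknown route. With ketamine/xylazine it lies at 10–15 Hz, as in isolated retina, and spans about 5 Hz, even in paralysed animals.

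Try intraperitoneal ketamine (87.5 mg/kg) with xylazine (10 mg/kg). Work out the timing of 10% ketamine top-ups without paralysis first, and watch heart rate continuously. Since P23H rhythms lie near 5 Hz anyway, gradually slow ventilation to 60 breaths per minute on oxygen, monitoring gas exchange. Compare a few urethane mice at those settings. If I'm right, the ketamine peak should be faster and broader.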